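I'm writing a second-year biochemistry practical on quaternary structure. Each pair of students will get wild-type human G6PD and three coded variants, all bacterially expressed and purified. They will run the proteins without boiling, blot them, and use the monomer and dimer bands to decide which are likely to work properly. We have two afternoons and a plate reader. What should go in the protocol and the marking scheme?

Students will tend to pick the darkest dimer as the healthiest enzyme. On a partially native gel, however, normal G6PD is predominantly monomer, and some severely deficient variants stand out for their heavy slow dimer.

This doesn't reproduce in every lab, so rehearse before term with wild type and a known Class I variant, using three or more runs and matching activity assays. Dilute to 850 nM in 50 mM Tris (pH 7.4) plus 150 mM NaCl, and leave for 30 minutes at 23 °C. Add Laemmli buffer prepared without SDS and reducing agent, load the unboiled mixture promptly on an SDS gel, and immunoblot.

If your deficient control shows more slow dimer and less monomer each time, have students measure four bands separately: the monomer and the three near 116 kDa. They should flag any excess of the uppermost over wild type. If it doesn't, teach with activity, heat inactivation and size-exclusion traces.

Award full marks for calling a variant normal only when the pair has checked its activity and heat stability.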